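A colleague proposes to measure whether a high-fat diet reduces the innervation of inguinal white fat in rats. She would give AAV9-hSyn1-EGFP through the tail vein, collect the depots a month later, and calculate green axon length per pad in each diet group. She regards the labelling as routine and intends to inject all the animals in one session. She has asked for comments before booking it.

The plan assumes that green axons represent the nerve supply, and that needs establishing before the session is booked. In the inguinal fat of mice, systemic AAV9-hSyn1 can label very few axons and miss those containing tyrosine hydroxylase (TH) or CGRP, while EF1α labels both kinds. Findings are mixed between labs, and the mouse result does not settle what happens in rats. If her vector has the same gap, the diet could remove many sympathetic or sensory fibres with little change in her measurement.

I recommend a pilot in a few rats, using her intended batch, dose, tail-vein route and waiting time. It should include animals on each diet, since she needs coverage in both groups, and saline controls to show the tissue's autofluorescence.

She should co-stain those depots for GFP, TH and CGRP and image fields spread across each pad. The analysis should start from the marker channels. For TH and CGRP separately, she can divide the axon length positive for both marker and GFP by the total marker-positive length. Starting from the green channel would be misleading, because every green fibre could be a true axon while most axons remained unlabelled. Adding only a GFP antibody would not answer the question either.

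If both classes are well covered on both diets, she should keep hSyn1 and benefit from its low background. If not, the next thing to try is EF1α in an otherwise identical experiment, with the same capsid, reporter, dose and route. She should judge it first on coverage and be prepared for more fluorescence outside the nerves.

Poor labelling with both promoters would be her cue to examine the injection, titre and capsid. If EF1α supplies the classes that hSyn1 lacks, she should book the full session with EF1α.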